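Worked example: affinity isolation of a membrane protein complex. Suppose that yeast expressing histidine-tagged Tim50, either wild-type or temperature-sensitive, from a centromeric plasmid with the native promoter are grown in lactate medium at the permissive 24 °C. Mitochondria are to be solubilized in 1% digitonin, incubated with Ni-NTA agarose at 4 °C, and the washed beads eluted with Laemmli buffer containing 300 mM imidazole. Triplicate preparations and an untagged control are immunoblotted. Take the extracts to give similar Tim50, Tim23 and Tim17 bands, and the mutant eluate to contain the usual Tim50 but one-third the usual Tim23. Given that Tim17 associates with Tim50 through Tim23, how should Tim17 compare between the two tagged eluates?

Tim17 in the mutant eluate should fall to roughly one-third of the wild-type level. Digitonin preserves the Tim23–Tim17 core, so the two proteins are recovered together, and Tim50 that captures one-third as much Tim23 brings down correspondingly less Tim17.

Lower recovery could also arise if mutant mitochondria simply contained less of these proteins. However, the extracts have similar amounts of all three, and the eluates contain equal Tim50, so neither supply nor capture of the bait explains the difference. With the untagged control defining background binding, the parallel loss of Tim23 and Tim17 indicates that mutant Tim50 associates less stably with the core, even in cells grown at 24 °C.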